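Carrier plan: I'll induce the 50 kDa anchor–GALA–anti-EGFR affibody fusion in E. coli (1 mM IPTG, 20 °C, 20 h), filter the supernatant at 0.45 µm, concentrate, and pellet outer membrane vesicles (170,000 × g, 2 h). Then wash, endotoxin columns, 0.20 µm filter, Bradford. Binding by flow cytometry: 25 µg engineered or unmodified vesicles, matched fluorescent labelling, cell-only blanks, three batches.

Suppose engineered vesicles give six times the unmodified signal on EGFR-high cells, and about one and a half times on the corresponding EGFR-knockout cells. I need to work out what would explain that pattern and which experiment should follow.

The pattern points to affibody-mediated EGFR binding, with a little receptor-independent sticking. Next I'll preincubate EGFR-high cells with excess free anti-EGFR affibody, using an irrelevant affibody as the control. Specific competition should pull the sixfold signal down towards 1.5-fold and leave knockout cells unchanged.

Could the fusion have altered vesicle size or shape enough to explain this? That might change brightness or particle number per 25 µg, but the same preparations go on both cell lines, so both ratios should shift similarly. Any such effect, together with GALA stickiness, amounts to only about 1.5-fold on the knockout. The further fourfold enrichment requires EGFR, and competition will test whether it runs through the affibody's binding site.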